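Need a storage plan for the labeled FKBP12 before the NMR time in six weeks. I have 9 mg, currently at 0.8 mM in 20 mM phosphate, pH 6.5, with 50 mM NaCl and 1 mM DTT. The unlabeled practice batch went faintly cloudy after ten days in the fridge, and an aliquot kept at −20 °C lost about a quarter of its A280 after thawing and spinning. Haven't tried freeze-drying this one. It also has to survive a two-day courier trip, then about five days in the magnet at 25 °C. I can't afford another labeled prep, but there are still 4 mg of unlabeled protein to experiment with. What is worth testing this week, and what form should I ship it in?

My best bet is to flash-freeze it, store it at −80 °C and ship it on dry ice. Your −20 °C loss probably came from slow freezing, which concentrates the protein and can drop sodium phosphate's pH by two units or more. The fridge cloudiness could be oxidation after the DTT expired, ordinary aggregation or microbial growth.

While you test, keep the labeled stock on ice with fresh DTT and 0.02% azide. Your 4 mg gives about 420 µL at 0.8 mM, enough for these trials at 40 µL each, with some left for repeats:

- Freeze one aliquot in liquid nitrogen in the current buffer, since faster freezing may be all it needs.
- Freeze another in potassium phosphate, which shifts much less in pH, and a third in that buffer with 5% sucrose.
- Freeze-dry one with sucrose, as a possible way to ship without dry ice.
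- Hold three at 25 °C with azide for five days, one with 5 mM fresh DTT, one with 1 mM neutralized TCEP, and one with TCEP at 0.4 mM protein.

Thaw quickly in room-temperature water, spin, and measure A280 against matching buffer, aiming for at least 95% recovery. Oxidized DTT absorbs at 280 nm, so also run a nonreducing gel, which will reveal any disulfide dimers. Give the best frozen sample five days at 25 °C too, and then freeze the labeled stock in that formulation as two portions.

Choose the simplest condition that passes, because sucrose must be dialyzed out for most carbon or NOESY experiments. If only the dilute sample stays clear, run at 0.4 mM, which is usually ample on a cryoprobe. If every frozen and dried trial fails, store it sterile-filtered at 0.1 to 0.2 mM at 4 °C, ship it chilled and concentrate on arrival.

Send one portion and keep the other. Pack four days of dry ice, and seal the tube in a barrier bag, because CO₂ can acidify the sample.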